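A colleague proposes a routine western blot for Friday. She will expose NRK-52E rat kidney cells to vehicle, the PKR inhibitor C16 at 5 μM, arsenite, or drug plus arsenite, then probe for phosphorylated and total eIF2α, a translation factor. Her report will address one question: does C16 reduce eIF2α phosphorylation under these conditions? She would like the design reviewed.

The design is sound. Trouble with C16 arises when someone takes missing stress granules, which are cytoplasmic RNA–protein clusters, as evidence of weaker signaling. In NRK-52E cells, this dose removes granules even though eIF2α phosphorylation is not lowered.

Her question concerns phosphorylation itself, and she is measuring it directly. Nothing in the report rests on granules, so the blot is enough. She should normalize the phosphorylated signal to total eIF2α, compare arsenite with and without drug, and report what she finds. Friday's experiment should go ahead unchanged.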